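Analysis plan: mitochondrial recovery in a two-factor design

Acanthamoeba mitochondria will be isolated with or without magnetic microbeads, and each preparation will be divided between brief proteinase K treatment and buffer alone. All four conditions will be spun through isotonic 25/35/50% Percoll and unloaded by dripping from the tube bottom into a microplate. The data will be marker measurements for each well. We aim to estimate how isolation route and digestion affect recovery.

Recovery will be calculated across the whole gradient. A fixed window at 25%/35% could score relocation as destruction, because digestion can send intact mitochondria to 35%/50%, which drains into earlier wells.

For each tube, we will sum a protease-protected matrix marker over each interface and divide by the amount loaded. Signal elsewhere will be reported separately. We will also calculate the lower share as L/(L + U), where L and U are the amounts at the lower and upper interfaces. Each digest will be compared with its own buffer control.

We expect both undigested conditions at the upper interface, since microbeads do not change where these mitochondria collect. We expect digestion to raise the lower share, probably by freeing them from low-density membranes of other organelles. A higher share with an unchanged total will be classed as redistribution.

Damage and purity will be judged independently, using electron microscopy and contaminant markers on both pools. Support for the shift is limited to bead-purified material from one strain, and its cause has not been tested directly. No wells will be discarded until the profiles are known.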